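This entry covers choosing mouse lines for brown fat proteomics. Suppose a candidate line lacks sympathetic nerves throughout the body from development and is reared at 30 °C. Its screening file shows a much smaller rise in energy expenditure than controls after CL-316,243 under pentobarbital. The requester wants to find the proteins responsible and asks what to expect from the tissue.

1. Expect that the fat may be normal. Such mice can show a large deficit that depends mostly on anesthesia, through an unknown mechanism.
2. Retest them awake at 33 °C, because this can close most of the gap, although males may retain some. Acclimate for 90 minutes, inject saline and then 1 mg/kg CL, and average minutes 40–180 after saline.
3. Measure CL-stimulated respiration in isolated brown adipocytes, because whole-animal readings cannot locate a fault.
4. Approve the search for a cellular defect only if those cells also respond poorly.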